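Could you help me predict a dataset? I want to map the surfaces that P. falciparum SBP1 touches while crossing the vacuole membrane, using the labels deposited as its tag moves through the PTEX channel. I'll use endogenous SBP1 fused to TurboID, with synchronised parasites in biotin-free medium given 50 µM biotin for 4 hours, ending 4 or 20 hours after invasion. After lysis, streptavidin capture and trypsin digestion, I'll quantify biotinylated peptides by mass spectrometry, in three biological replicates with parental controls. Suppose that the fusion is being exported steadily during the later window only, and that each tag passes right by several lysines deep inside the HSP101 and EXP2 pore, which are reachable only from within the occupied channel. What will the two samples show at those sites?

TurboID labels by making reactive biotinyl-AMP from biotin and ATP, which requires a folded active site. PTEX exports proteins by having HSP101 unfold them and thread the extended chain through EXP2, whose pore is far too narrow for a folded enzyme of about 35 kDa. The tag is therefore inactive exactly when it passes your lysines.

Could folded copies nearby do the labelling? The fusion may be active before unfolding, and again in the red cell if it refolds, but biotinyl-AMP released there reaches accessible surfaces. Your sites can be reached only from inside the occupied channel. Steady export doesn't help, because every copy passes through unfolded.

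The later sample may well contain biotinylated SBP1, Maurer's cleft proteins and even exposed parts of PTEX. HSP101 or EXP2 could thus be enriched as proteins without their pore linings having been labelled. To map those contacts, you would need chemistry that works on an unfolded chain, such as a photocrosslinker incorporated into cargo stalled in the channel.

Both samples should show essentially no biotinylation at the deep pore lysines above parental background. The early sample is negative because the fusion isn't being exported, and the later one because the tag is inactive in transit, so the missing signal would not mean that SBP1 bypasses PTEX.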